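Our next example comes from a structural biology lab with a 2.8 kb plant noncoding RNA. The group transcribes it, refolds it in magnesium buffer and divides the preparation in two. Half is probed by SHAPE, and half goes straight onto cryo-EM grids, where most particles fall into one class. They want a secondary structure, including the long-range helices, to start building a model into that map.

The first thing most of you would try is SHAPE-directed folding, trusting well-supported helices with unreactive strands. Here, that is the right choice.

Recall when it would mislead us. If we were hunting for pairings that function in cells, some might form only briefly or with a protein's help. Their strands could be reactive in refolded RNA, and the restraints would hide them. We would then also take candidates from a fold without SHAPE.

But look at what went onto the grids. It was the very preparation that was probed, and the map shows its majority conformation. That is just what the reactivities describe, so we have no reason to reserve places for helices predicted only without them.

Fold the complete sequence with no maximum pairing distance, applying the usual energy, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol. Build the high-probability helices first, and treat strongly reactive strands as evidence against a proposed helix. Check each against the density, remembering that standard folding leaves out pseudoknots.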